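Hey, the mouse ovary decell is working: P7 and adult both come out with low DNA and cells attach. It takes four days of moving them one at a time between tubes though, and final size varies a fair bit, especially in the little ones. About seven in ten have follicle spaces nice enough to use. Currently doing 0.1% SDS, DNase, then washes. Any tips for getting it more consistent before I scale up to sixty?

The biggest gain will come from moving the ovaries together in carriers, which cuts handling damage and evens out exposure times. Your chemistry works, so I'd keep it.

1. Put them in mesh inserts or fine biopsy cassettes, with roughly 100 µm mesh for P7. Transfer quickly so they never drain dry, since surface tension can flatten small scaffolds.
2. Trim off the bursa and fat consistently, and sort by age and starting diameter. Match adults by estrous stage if practical, because corpora lutea change both size and structure.
3. Fix the volume per ovary, say 1 to 2 mL, along with temperature, gentle rocking speed and change times. Make one batch of each solution, and keep SDS at room temperature so it doesn't precipitate.
4. Give P7 its own SDS time. Try a quarter, half and all of your current exposure on three or four ovaries each, and take the shortest that still gives low DNA. Keep the washes at full length.
5. Photograph that pilot with a scale at dissection, after SDS and after washing, and compare each ovary with its own starting size.

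The photos will tell you where the variation comes from. Similar percentage shrinkage means they simply started at different sizes, while dents and tears point to handling. Shrinkage during SDS, mainly at P7, suggests overexposure or young matrix settling as its cells go. If shorter exposure doesn't help, try bracing a few fresh P7 ovaries with a light crosslink before SDS: 5 minutes in freshly made 5 mM EDC (a carbodiimide) in 0.1 M MES, pH 4.7, then rinse well. That recipe is for NaOH-treated pancreas, so check that follicle spaces improve, the ovaries still clear and cells still attach. Or try embedding a few in 1 to 2% low-melting agarose beforehand. Those will need longer washes, and you'll have to free or cut them before seeding because cells won't attach to agarose.

Run a dozen in the carriers before committing, then do the sixty as three staggered batches with your experimental groups spread across them. Seven in ten is a workable yield, but if you need sixty usable scaffolds, start with about ninety.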